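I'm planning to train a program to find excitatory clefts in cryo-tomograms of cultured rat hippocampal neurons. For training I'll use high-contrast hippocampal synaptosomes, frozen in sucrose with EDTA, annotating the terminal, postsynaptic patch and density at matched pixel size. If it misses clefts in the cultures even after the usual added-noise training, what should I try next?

Look at whether your isolated examples have the same proportions as your intact targets. Extraction can leave two surfaces connected and recognisable while changing the distance between them.

Your program may learn the gap beside a torn patch as its definition of a cleft, and then reject real ones as too narrow. Adding noise wouldn't correct that.

Synaptosomes with open postsynaptic patches can have clefts of roughly 40 nm, against 31 nm in intact cells, and the density gives no warning of this 30% excess. Terminals with a sealed postsynaptic compartment stay close to 32 nm. The effect may depend on protocol, so collect both kinds from your own preparation and measure them separately, alongside some hand-picked cultured synapses. If only the sealed ones match the cultures, retrain on sealed and intact examples.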